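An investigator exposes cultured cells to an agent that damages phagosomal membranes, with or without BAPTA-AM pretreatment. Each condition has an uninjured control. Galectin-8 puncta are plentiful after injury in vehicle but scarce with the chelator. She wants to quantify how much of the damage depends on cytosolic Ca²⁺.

**1. Why might these counts mislead her?**

Galectin-8 recruitment can itself depend on local Ca²⁺ leakage. Chelation can therefore abolish labelling despite equal or worse injury.

**2. What should she calculate?**

She should co-stain galectin-3, which tolerates chelation, and compare injured-minus-uninjured counts of all galectin-3-positive compartments per cell. Galectin-8 gets its own score as a response.

**3. What remains uncertain?**

Evidence is limited to human macrophage phagosomes, so she should look for galectin-3 persisting without galectin-8 in her cells. Galectin-3 favours extensive damage, so small lesions or apparent protection call for a dextran-release assay.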